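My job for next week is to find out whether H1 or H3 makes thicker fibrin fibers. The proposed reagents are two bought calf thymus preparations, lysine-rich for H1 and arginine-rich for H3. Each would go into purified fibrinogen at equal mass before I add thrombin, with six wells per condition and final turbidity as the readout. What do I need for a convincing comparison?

Above all, I need an H3 arm that really is H3. The arginine-rich product sold as type VIII-S is dominated by H4 and H2 variants in tryptic LC-MS/MS, and H3 ranks low. Lysine-rich III-S is mostly H1, as assumed. I could easily end up comparing H1 with a blend.

I'll put both preparations on 15% SDS-PAGE against measured amounts of purified histones, settle overlapping bands with a quantitative H3 blot, and confirm the components by LC-MS/MS. For a mixed lot, my first choice is dosing by weight, say 75 mg/L, under the name mixed core histones.

Could the clots themselves tell me what I have? No, because VIII-S sometimes thickens fibers and sometimes thins them, and its turbidity increase may match the H1 fraction's or fall well short. Purified fibrin can even become cloudier as its fibers get thinner, so the plate reader won't answer the thickness question either.

I'll order recombinant H3 as an additional arm and book the electron microscope to measure diameters.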